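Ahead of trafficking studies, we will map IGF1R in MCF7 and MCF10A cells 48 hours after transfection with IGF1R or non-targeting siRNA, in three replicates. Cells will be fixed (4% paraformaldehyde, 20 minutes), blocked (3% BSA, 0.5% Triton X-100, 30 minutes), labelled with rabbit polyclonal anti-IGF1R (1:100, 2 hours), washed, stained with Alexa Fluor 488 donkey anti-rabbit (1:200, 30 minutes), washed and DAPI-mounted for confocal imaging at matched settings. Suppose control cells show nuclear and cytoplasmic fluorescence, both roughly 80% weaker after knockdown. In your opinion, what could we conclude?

My first question is whether a polyclonal antibody could be staining something else, such as the related insulin receptor or a nuclear protein. Cross-reactivity, secondary antibody binding and autofluorescence should all persist after IGF1R knockdown. To explain this result, an unrelated antigen would have to supply most of the signal and also fall steeply with this siRNA. That seems unlikely, and the nuclear signal falling as much as the cytoplasmic signal argues against a separate nuclear artefact.

Next I ask what else differs between the two groups. Transfection, fixation, permeabilisation and imaging settings are shared, so their effects should largely cancel. Losing IGF1R could make cells smaller or less healthy, but I can't see that producing a fivefold drop in both compartments of intact cells. Additive background doesn't cancel in a ratio, but it would make me underestimate the specific loss.

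I also wonder whether the nuclear signal is light from real receptor above or beside the nucleus, since that would fall with knockdown too. This could matter at the nuclear rim or in a projected stack. However, a confocal section through the middle of the DAPI-stained nucleus is roughly a micrometre thick, against a nuclear depth of several micrometres, so spillover is unlikely to explain clear interior staining.

I would conclude that the staining is largely specific and that IGF1R is present in both the nucleus and cytoplasm of each line showing this pattern, as judged in mid-nuclear sections. The remaining 20% could be residual receptor, background or both. That is a sound baseline for the trafficking studies, although it doesn't yet show how the receptor reaches the nucleus or whether it is intact there.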